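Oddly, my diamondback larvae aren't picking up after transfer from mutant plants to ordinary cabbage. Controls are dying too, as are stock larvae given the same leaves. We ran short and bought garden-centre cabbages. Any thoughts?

The garden-centre cabbages are very likely carrying insecticide. Your stock larvae never met the mutants, so the new leaves are the common factor. Retail plants may have been treated with spinosad, a diamide, a pyrethroid or Bt without the label saying so, and organic ones can still carry Bt or spinosad.

Stop using them today, and don't rely on washing, which won't remove anything inside the leaf. Move survivors into new containers with a clean brush, and feed them untreated brassica leaves you can vouch for. Spare wild-type plants, a colleague's kale or oilseed rape will do. Artificial diamondback diet is another option, although leaf-reared larvae take to it best as neonates. Above all, separate any unexposed eggs, pupae and adults so you can rebuild the colony, and take the bought plants out of the rearing room.

To confirm it, give unexposed larvae either bought or known clean leaves, with three dishes of ten per food, and score feeding and deaths daily for three or four days. Trouble only on the bought leaves settles the practical question. Twitching or rapid knockdown suggests a nerve poison, while Bt and diamides stop feeding quickly and kill over a few days. The garden centre may also be able to get the grower's treatment record, including drenches and seed treatments.

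If larvae die on clean leaves too, consider disease in the colony, especially if they turn pale and swollen or go soft and dark. In that case, discard affected batches, clean the cages with a tenfold dilution of household bleach, rinse well, and restart from surface-sterilised eggs or a fresh culture.

I'd repeat the transfer experiment with fresh larvae, since even survivors may grow poorly and this run can't tell you about recovery from the mutants. Sow some Chinese cabbage or pak choi now and then every fortnight, as it gives usable leaves in about four weeks.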